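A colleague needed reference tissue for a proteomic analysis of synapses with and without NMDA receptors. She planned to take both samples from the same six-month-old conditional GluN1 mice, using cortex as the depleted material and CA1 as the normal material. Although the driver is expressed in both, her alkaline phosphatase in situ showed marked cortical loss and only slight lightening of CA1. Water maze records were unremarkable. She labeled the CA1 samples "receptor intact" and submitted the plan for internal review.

The label is not yet justified, and the reference could contain a large share of knockout neurons. Cre acts in some cells and misses others. In a crowded layer, a nonlinear enzyme stain can remain dark, probably because expressing cells obscure the rest, and those cells may also support navigation. Loss in about half the neurons can go unnoticed. That magnitude is tentative and may not apply to this line, so she should determine the fraction by recording cells one at a time.

She should set aside several six-month-old mutants and floxed controls, using a Cre reporter to choose the subfields and layers to sample. Superficial and deep cortex both belong in the survey, because even a visibly depleted region can vary greatly by layer. Counting fluorescent cells will not substitute, as a reporter requires one recombination event and a null cell requires two.

Neurons should be clamped near −77 mV in solution with no magnesium, 15 µM glycine and GABA receptor antagonists. After collecting spontaneous excitatory currents, she should block AMPA receptors with 20 µM NBQX. She can score a neuron positive when slow events continue and 50 µM D-AP5 eliminates them, and negative when it shows only fast, NBQX-sensitive events.

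The scores are credible if practically all control neurons are positive and every negative neuron was clearly active before blockade. Among the twenty largest events in two minutes, rise and decay should be faster in the negatives.

For each location, she should report the proportion negative with its exact binomial interval and the number of animals, making allowance for clustering. The required number of independent cells is approximately 3.84p(1−p)/d². An expected proportion p of 0.5 and a margin d of 0.2 call for 24. Pooled currents would not reveal whether loss is mosaic.

These recordings address synaptic receptors. Without them, she should relabel the samples as possibly mosaic and obtain intact tissue from floxed controls.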